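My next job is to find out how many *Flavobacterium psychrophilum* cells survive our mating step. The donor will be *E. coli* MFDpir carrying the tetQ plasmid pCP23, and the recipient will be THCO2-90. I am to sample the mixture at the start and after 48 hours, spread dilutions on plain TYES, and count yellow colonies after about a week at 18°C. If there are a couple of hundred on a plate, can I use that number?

These strains and a week-long wait make me think of the trouble with tetracycline selection. On tetracycline-TYES, this recipient can form hundreds of colonies by days 6–7 without receiving a plasmid, which spoils the count as a measure of transfer.

My plates are plain TYES, though, and I am measuring survival. Every viable recipient is supposed to grow, with or without pCP23. Whatever lets plasmid-free cells appear on tetracycline, it cannot create a false positive here, because a plasmid-free recipient is one of the things I want to count. An ordinary viable count does the job.

1. I will wash the donor and recipient, mix them in our usual proportions, and place equal volumes on the mating agar. Three spots will be for the starting count and three for the final count.
2. Once the spots have dried, I will scrape each starting spot into 1 mL TYES and disperse the cells thoroughly.
3. I will make tenfold dilutions in TYES and spread 0.1 mL of each on plain TYES. MFDpir needs diaminopimelic acid, which these plates lack, so it will not form colonies.
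4. After 48 hours at 20°C, I will harvest, dilute and plate the remaining spots in the same way.
5. I will give both sets the same incubation at 18°C and count plates with about 30–300 colonies.
6. I will calculate colony-forming units per spot as colonies divided by the dilution and by 0.1 mL, multiplied by the 1 mL harvest volume.

For example, 200 colonies at a dilution of 10⁻⁵ would mean 2 × 10⁸ colony-forming units per spot. The ratio of final to starting counts gives net recovery, including any growth during mating.

I will use the counts as they stand and report the mean at each time together with that ratio.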